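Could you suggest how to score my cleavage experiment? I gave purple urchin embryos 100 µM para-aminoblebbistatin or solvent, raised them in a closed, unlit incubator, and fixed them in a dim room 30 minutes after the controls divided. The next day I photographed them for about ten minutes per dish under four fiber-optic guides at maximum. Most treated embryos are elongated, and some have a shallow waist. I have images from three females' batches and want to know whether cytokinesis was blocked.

You can score these images in the ordinary way. Lamps like yours matter when treated embryos are alive, since 5–7 minutes of intense white light can restart cleavage without removal of the drug. Yours were fixed the day before they reached the lamps, so photography could not have released them.

1. Code the images so that you do not know the treatment while scoring.
2. Define four classes in advance: round, elongated or slightly constricted, deeply furrowed, and fully divided. Exclude unfertilized or damaged eggs by the same rule in both groups.
3. For each dish, divide the number in each class by the total scored.
4. Compare treated and solvent dishes within each batch, and show all three pairs. The batches are your biological replicates.

Elongation and a shallow waist are expected in arrested embryos at this stage, so do not count them as escapes. If controls have divided and treated embryos rarely show deep furrows or two cells, report that cytokinesis was blocked at the time of fixation.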